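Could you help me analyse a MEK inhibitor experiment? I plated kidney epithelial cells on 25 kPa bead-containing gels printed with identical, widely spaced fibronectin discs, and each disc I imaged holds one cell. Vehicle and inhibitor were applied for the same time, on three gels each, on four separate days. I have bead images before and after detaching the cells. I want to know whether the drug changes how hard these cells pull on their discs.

Data like yours arise when a cell pulls on its adhesions and displaces the beads beneath it. Removing the cell relaxes the gel, and the bead movement, together with the gel's elastic properties, gives the traction.

In epithelial sheets, control traction can fall steeply as the last gaps close while treated cells stay level. A drug's effect can then reverse, which is why sheets call for comparisons at several coverages. Your discs each hold one cell, so there are no neighbours and no sheet to close. The ordinary comparison of two groups is right.

1. Apply the same quality rules to both groups, ideally with the labels hidden. Exclude dead or dividing cells and poorly focused images, and count the exclusions.
2. Align each image pair using beads far from the disc, then calculate displacements.
3. Reconstruct traction with identical settings throughout. Use empty regions to check that the cells' signals exceed noise.
4. Over each cell's footprint, calculate T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. Record spread area too, in case treated cells fill their discs less completely.
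5. Average cells within each gel, then gels within each day, separately for each group.
6. For each day, calculate E = ln(T_inhibitor / T_vehicle). The 95% confidence interval is the mean of the four values ± 3.18 × s/2, where s is their standard deviation. Exponentiate the mean and limits to obtain a fold change.
7. Plot the paired daily means in pascals alongside that estimate.

An interval wholly below one supports reduced traction, and one wholly above it supports increased traction. If it spans one, the direction is unresolved. Report the result as the drug's effect on single cells on these discs. That answers your question without any extra cultures.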